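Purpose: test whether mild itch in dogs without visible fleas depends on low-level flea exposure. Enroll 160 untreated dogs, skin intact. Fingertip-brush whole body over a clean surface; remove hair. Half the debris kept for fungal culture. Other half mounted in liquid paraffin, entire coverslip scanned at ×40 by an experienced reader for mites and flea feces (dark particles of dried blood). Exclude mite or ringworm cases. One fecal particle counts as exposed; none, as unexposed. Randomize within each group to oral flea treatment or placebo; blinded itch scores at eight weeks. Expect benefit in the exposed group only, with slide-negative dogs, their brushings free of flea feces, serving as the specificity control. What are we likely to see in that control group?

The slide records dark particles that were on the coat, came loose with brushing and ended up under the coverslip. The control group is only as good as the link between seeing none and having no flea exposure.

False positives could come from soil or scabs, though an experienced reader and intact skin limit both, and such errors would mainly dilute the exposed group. False negatives are what would spoil the controls, and I need to ask whether covering every field is the same as seeing every particle. Paraffin leaves dried blood undissolved, so a minute piece has little to distinguish it from the surrounding dirt. Heavy infestation offers many chances to spot one, whereas the exposure studied here may offer only one. A test that dissolves the blood would enlarge that signal.

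Whether this outweighs magnification had to be tested by experiment, and the evidence so far is limited. In dogs, a wet-paper test often reveals scant feces when the slide is read as negative, although some stains may come from other blood.

I would therefore expect many lightly exposed dogs among the slide negatives, with some treatment benefit if the flea hypothesis holds. That result could not be read as a nonspecific drug effect.

Add the paper test at enrollment. Obtain the fungal sample separately, mount half the brushed debris for mites and feces, and scatter the rest, free of crusts, on white blotting paper. Apply three drops of water, allow ten minutes for drying, and tap off the debris. Classify a dog as exposed on any reddish halo or fecal particle, reserving the control group for dogs negative on both. Recording the two results separately will expose any shortfall in the slides.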